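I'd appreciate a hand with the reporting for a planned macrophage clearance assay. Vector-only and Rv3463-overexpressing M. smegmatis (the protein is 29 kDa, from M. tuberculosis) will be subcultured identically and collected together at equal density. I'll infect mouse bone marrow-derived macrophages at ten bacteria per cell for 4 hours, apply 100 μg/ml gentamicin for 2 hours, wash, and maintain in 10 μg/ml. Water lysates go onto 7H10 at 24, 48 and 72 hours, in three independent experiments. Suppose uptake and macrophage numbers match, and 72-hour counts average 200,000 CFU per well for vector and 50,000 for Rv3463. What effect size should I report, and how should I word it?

Overexpressing a foreign protein can slow a bacterium, and a fourfold gap is only two doublings, so a growth cost could in principle resemble better clearance. However, your strains are subcultured identically and reach equal density at the same time. With M. smegmatis doubling roughly every three hours in broth, a substantial burden would already have left one culture behind. Uptake and macrophage numbers also match, and both strains receive the same gentamicin, so the comparison stands.

Report a ratio of 0.25, which is a 75% reduction, fourfold fewer CFU, or a 0.60 log10 decrease. Calculate the log10 difference within each experiment and derive the mean and confidence interval from those three values, showing the 24- and 48-hour counts alongside.

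You could write: "At 72 hours, macrophages infected with Rv3463-expressing M. smegmatis yielded 75% fewer viable bacteria than vector controls (5 × 10⁴ versus 2 × 10⁵ CFU per well; 0.60 log10 reduction; three independent experiments), despite equal uptake and macrophage numbers, indicating reduced net intracellular survival."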